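A microbiologist would naturally assume that a drug which stops bacteria in broth will hit its target anywhere, given a generous dose. Yet targocil, which blocks export of a wall polymer in Staphylococcus aureus, can fail to prevent that polymer building up in human serum. The reason is unknown.

Cell biologists meet a similar surprise. In oxygen-poor cultures, an ordinary fasting level of bile can destroy intestinal lining. Include gut bacteria, themselves damaging when alone, and the lining survives. This too is unexplained. In both cases, cells look more sensitive in the simpler mixture than they prove in the fuller one.

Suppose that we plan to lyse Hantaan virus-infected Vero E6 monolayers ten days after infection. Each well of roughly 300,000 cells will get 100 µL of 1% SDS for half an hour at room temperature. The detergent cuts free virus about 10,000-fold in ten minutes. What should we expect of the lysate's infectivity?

The quoted figure comes from the simpler mixture. Free virus stands where the broth culture and bacteria-free lining stood, SDS is the challenge, and the infected cell layer is the fuller setting. Extrapolating would overstate the kill and could send live virus to an open bench.

Expect this lysate to remain infectious. Viscous cell contents might shield the virus, or there might be too little detergent per cell, but neither explanation has been tested. Nor could any analogy reveal that the weaker detergent does better: 0.5% NP-40 for 30 minutes leaves no detectable virus, although the evidence is narrow.

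Begin with NP-40, and validate the complete buffer on your most crowded infected wells. Remove detergent by dilution and ultrafiltration, show that virus added to processed uninfected lysate still grows, and give survivors at least 7–9 days on fresh cells. Release requires negative immunostained plaque assays from every treated replicate, followed by biosafety approval.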